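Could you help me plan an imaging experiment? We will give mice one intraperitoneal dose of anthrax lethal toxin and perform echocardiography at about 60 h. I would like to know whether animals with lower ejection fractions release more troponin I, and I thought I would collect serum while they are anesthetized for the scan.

Serum from that session could suggest that pump function is unrelated to troponin release simply because the release was missed. In some mice, troponin I climbs within about 6–10 h, remains high to around 36 h and can be back at baseline when illness appears. Other labs find it clearly elevated at 48 h, so establish the course in your own animals.

Begin with a small pilot, bleeding at 24 and 48 h and ideally at 6–8 h, and record when signs start. Use small peripheral samples within approved volume limits, since you need to link each mouse's blood to its later scan. Bleed vehicle controls by the same method at the same hours. Normal routine sections would not make up for a missed sample.

If the pilot shows only an early rise, relate ejection fraction to that early value. If troponin is up at 48 h, retain both bleeds and compare each with the scan.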